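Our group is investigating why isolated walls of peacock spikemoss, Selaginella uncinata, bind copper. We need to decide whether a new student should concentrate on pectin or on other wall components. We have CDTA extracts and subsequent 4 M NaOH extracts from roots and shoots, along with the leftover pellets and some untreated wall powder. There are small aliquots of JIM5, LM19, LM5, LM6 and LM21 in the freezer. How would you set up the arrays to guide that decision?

Most people would begin with pectin antibodies on CDTA and the mannan antibody on NaOH. With your plant, that could steer the student away from pectin for the wrong reason. Spikemoss homogalacturonan, galactan and arabinan epitopes are released mainly by NaOH, so a nearly blank CDTA array is compatible with plenty of pectin.

1. Spend JIM5, LM19, LM5 and LM6 on the NaOH extracts first. This choice matters more than anything else in the plan. JIM5's preference for partly methyl-esterified homogalacturonan is no reason to omit it, since it can still detect material extracted with 4 M NaOH. Its performance after alkali is not uniform across labs, which is why LM19 should accompany it.

2. Use what remains on CDTA. The evidence comes chiefly from one spikemoss species, so confirm the pattern in your roots and shoots. LM21 can go on NaOH alone, where spikemoss mannan signal is concentrated.

3. Print dilution series and select unsaturated spots that represent the same starting wall mass. For each pectin antibody, compute alkali share = NaOH signal / (CDTA signal + NaOH signal). Retire an extract only if it adds next to nothing across replicates. The share describes signal and cannot be read as a proportion of pectin mass.

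4. Test any unexpected signal by pretreating arrays with increasing amounts of the matching enzyme, such as polygalacturonase for homogalacturonan. It should fade while buffer controls hold steady.

5. Measure sugars, including galacturonic acid, in the powder, both extracts and the pellets. Much pectin may resist both solvents, and longer extraction will not solve that. Immunolabeled sections can reveal what was missed.

If homogalacturonan is present, have the student test copper binding before and after its enzymatic removal. Assess esterification separately on untreated walls, because it affects metal binding and the NaOH arrays cannot report its native state.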